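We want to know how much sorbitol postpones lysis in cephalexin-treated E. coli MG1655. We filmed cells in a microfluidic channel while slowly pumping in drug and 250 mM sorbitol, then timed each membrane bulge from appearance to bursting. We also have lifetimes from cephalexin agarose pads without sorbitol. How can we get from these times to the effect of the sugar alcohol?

Bulge tension is pR/2, for turgor pressure p and radius R, so growth drives rupture. Even slow flow can detach a bulge, which stops growing and persists. Your difference in lifetimes therefore has two terms:

Perfused sorbitol − pad = (perfused sorbitol − flow only) + (flow only − pad).

Only the first measures sorbitol's effect. Obtain it by repeating the run without sorbitol, matching device, rate, drug and medium switch. Score detachment as a competing outcome, reporting its frequency and lifetimes with and without those bulges. Its contribution is uncertain, so check whether radii plateau after separation.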